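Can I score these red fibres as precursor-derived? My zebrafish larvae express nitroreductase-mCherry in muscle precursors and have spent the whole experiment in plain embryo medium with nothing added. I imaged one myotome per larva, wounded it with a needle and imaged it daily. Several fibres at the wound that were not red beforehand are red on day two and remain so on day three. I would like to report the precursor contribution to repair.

Yes, you can. Red fibres become misleading when precursors are killed with metronidazole and the muscle is then wounded. Injured fibres can then turn red within hours and fade again, probably by taking up mCherry released from the dying cells. That needs both ablation and injury. Your larvae were kept in plain medium, so no ablation took place to release that mCherry. Count the newly labelled fibres in each wounded myotome as usual, leaving out any that were red in the first image, and report them as precursor-derived repair.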